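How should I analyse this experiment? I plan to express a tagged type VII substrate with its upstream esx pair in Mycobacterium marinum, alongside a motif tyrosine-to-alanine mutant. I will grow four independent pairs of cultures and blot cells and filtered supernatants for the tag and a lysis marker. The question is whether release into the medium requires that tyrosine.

A single substitution invites caution, since it may leave part of a process running and spoil a supposed zero. Such motif mutants can disappear from the medium while remaining fully extractable with Genapol detergent. For surface extraction, deleting the esx pair would be the better negative control.

That misleads only if you take the mutant to lack all export. You are asking about release, and protein remaining on the cells cannot change whether it appears in the medium.

Keep your two strains. Load equal culture equivalents, confirm expression and comparable lysis as usual, and compare supernatant signals within each pair, treating the four pairs as your replicates.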